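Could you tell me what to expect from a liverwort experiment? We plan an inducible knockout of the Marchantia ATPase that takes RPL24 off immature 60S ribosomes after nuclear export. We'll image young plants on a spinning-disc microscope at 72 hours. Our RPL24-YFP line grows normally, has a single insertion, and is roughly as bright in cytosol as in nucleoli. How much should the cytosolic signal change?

You'll be reading the sum of two pools while asking about just one. A sum can stay level, or shrink, while one of its terms grows. There is a similar difficulty in treating mice with Fabry disease: some forms of the stored kidney lipid respond and others hardly move, so the total understates the response.

For you, the informative pool is RPL24 trapped on ribosomes, and that bright starting cytosol may hold plenty of free protein. You could see little gain and wrongly decide that the knockout had failed.

I can't promise even the direction. Arabidopsis RPL24C-YFP starts out looking like yours and loses cytosolic signal when release is blocked, the opposite of yeast and human cells. No one has explained this, so treat it as a suspicion for Marchantia. I'd build the equivalent of Arabidopsis YFP-NOG1-1, a nucleolar factor whose release is believed to await RPL24 removal. Make sure its cytosol is almost empty before induction, then look for a background-subtracted cytosolic increase at matched settings. To settle whether RPL24 is retained, isolate cytosolic 60S particles on sucrose gradients and test for enrichment over controls by mass spectrometry.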